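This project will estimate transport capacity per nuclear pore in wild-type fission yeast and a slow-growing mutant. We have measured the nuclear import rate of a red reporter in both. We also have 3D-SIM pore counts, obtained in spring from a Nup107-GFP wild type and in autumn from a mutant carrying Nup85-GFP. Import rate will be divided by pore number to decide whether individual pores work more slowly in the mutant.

Recount both genotypes with Nup85-GFP before calculating transport per pore. Tagged nucleoporins give reproducibly different counts even when brightness and subcomplex match, and that offset would masquerade as altered transport. Establish the new wild-type baseline over independent replicates, with Nup107-GFP alongside to measure the offset, which cannot yet be predicted.

Within each experiment, divide mutant counts by the mean of stage-matched Nup85-GFP controls. Relative transport per pore is the mutant-to-control import ratio divided by this count ratio. Carry the variation between replicates into the final uncertainty.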